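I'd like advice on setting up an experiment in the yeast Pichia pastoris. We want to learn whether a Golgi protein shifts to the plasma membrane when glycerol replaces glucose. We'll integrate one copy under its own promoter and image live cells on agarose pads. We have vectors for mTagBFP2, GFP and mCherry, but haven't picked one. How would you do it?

**Reply:** You will be inferring a protein's movements from a version with something sizeable attached. Such additions can mask normal contacts or offer new ones. For instance, tagging the tail of a light-driven ion pump can abolish its current in frog egg cells, making a good pump seem dead.

For you, the costly error would be a tag-dependent surface signal mistaken for transport. In budding yeast, many mTagBFP2 fusions give exactly that, on some days and not others, and untagged cells and membrane markers don't reveal the mistake. The cause is unknown. I can only suspect the same in Pichia, but I would keep blue off this protein.

Make a GFP fusion and an mCherry counterpart with identical promoter, linker, terminus and copy number. Image them together in both carbon sources on at least three separate days, and calculate each day's fraction of cells with rings. Report relocalization only if it consistently follows the switch with both fluorescent proteins.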